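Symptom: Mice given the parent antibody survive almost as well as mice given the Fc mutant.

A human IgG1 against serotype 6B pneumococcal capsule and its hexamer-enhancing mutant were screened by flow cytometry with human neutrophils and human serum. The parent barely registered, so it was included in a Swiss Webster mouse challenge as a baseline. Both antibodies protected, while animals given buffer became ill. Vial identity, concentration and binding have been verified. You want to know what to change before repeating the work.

Likely cause: The screen used human complement, but protection took place with mouse complement. A wild-type IgG1 can be considerably more active with the latter, narrowing the mutant's lead.

Check: Rescreen in 2.5% Swiss Webster serum beside 2.5% human serum depleted of IgG and IgM. Keep the human neutrophils, and increase mouse serum only if a positive control is barely above background. Make twofold dilutions from 8 µg/mL, opsonize for 20 minutes at 37°C, shake with neutrophils for 30 minutes at ten bacteria per cell, and fix. For both sera, include no antibody, irrelevant IgG1, and each candidate with serum heated at 56°C for 30 minutes.

Interpretation: Look for heat-sensitive parent activity that rises in mouse serum. Normalizing to the parent would erase this clue. Calculate parent concentration over mutant concentration at equal uptake. A smaller ratio in mouse serum supports this explanation without proving it, and the pattern is documented for only one antibody family.

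Fix: Plan for a smaller difference, dose the parent equally and threefold higher, and assess bacteremia and survival by sex.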